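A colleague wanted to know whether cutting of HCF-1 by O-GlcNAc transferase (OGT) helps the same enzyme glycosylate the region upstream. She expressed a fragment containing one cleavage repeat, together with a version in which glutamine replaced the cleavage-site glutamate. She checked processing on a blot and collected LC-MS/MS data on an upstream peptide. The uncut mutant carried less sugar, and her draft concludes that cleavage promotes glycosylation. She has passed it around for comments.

The draft needs different controls before it can make that claim. The glutamate normally weakens binding to OGT loaded with UDP-GlcNAc. Her mutant still docks the enzyme, holds it more tightly and cannot be cut, so it probably keeps OGT away from the upstream sites.

She should block cleavage by disrupting docking instead, changing repeat threonines 17, 19, 21 and 22 to alanine while retaining glutamate 10. A second construct should lack the repeat altogether. The upstream region recruits OGT independently, so both can still be glycosylated.

After confirming that neither is cut, she should express each glycoform as a fraction of the peptide's total signal, including the unmodified form, and measure wild-type precursor and product separately. If both new constructs resemble those two species, cleavage matters little and her decrease was a mutation artifact. If both shift, either lost cleavage or lost recruitment could be responsible.

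Trapping in cells is inferred from binding in vitro. She can check her mutant for tighter binding, provided the assay contains UDP-GlcNAc.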